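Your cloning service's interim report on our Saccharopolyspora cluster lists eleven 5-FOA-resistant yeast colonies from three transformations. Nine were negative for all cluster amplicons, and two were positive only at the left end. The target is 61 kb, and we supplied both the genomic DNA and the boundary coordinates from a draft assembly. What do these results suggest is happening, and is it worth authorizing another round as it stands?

We would not recommend repeating it unchanged. The nine negatives are probably ordinary vector background, while the two partial clones suggest that the left hook works but the right end is not being captured.

- A wrong or repetitive right hook is our leading suspect, given the draft assembly. Check its uniqueness and confirm the boundary by PCR or long reads.
- Sheared DNA would also explain the low yield. A pulsed-field gel should show material well above 61 kb, and any digest must spare the cluster.
- Repeats, especially in polyketide synthase genes, could have caused deletions.
- Short hooks, if used, may recombine poorly. Rebuilding with 1 kb arms flanking the whole pADH1-URA3 cassette, cut between promoter and gene, may improve capture while keeping 5-FOA selection.

Authorize those checks and sequencing of both partial clones first, since their breakpoints should help distinguish the causes. Any repeat should include a transformation efficiency control. If deletions persist, use two overlapping captures or a BAC library.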